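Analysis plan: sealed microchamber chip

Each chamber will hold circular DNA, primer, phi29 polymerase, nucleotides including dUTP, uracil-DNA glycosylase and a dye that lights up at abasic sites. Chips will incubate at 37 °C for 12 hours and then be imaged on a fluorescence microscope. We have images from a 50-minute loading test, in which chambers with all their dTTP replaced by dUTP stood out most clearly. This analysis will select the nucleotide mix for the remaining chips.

The customary choice would be the brightest mix in the loading test, but that ranking can invert before imaging. In this chemistry, uracil-rich mixes lead for roughly 100 minutes, whereas mixes below about 2% dUTP finish brighter. Selection will therefore rest on 12-hour intensity.

We will load separate chambers with dUTP at 0, 0.5, 1, 2, 10 and 100% of a constant dUTP plus dTTP pool. We will image them every 30 minutes for all 12 hours, using one exposure that avoids saturation. Each mix will be scored as its median chamber intensity minus that of the dUTP-free chambers at the same time.

The highest final score wins. Earlier frames will show whether low fractions keep climbing after high fractions level off. If 0.5% wins, we will add 0.1 and 0.25%. The winner and its neighbors will then be repeated on fresh chips.

We expect an optimum near 1%. Support for that figure is limited to one template and dye, so the crossing time and the gain will be measured on the chip itself.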